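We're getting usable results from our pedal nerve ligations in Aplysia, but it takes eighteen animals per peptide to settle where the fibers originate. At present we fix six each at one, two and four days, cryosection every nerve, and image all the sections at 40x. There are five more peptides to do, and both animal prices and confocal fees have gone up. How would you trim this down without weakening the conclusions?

The biggest saving is to drop the time course, since one well-chosen time can show the origin. Pick the time that gave the clearest asymmetry in your existing data, probably four days. At about 15°C, staining can take three days to fade on the side cut off from the cell bodies, and buildup on the connected side may not appear. Using six animals per peptide takes the remaining work from ninety animals to thirty.

Then share nerves between peptides. Collect longitudinal sections across alternating slides and double-label where the antibody hosts differ. Two groups of six could plausibly cover all five peptides. Keep the opposite nerve as each animal's untied control, to tell loss from buildup. Timing may vary with nerve and peptide, so hold a few animals back for a longer ligation if one peptide shows no change.

For imaging, take about three sections per nerve per peptide at preset depths, covering a millimeter either side of the knot plus a field farther along each segment at 10x or 20x. Widefield fluorescence is usually enough, leaving the 40x confocal for ambiguous cases and figures. Whole mounts save cutting if the nerves are thin enough for antibody penetration, but allow fewer peptides per nerve.

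Before committing, reanalyze a finished peptide using just one time point and three sections per nerve, and check that you reach the same answer. Keep the animal as your unit of replication, and decide beforehand what ratio to the control counts as loss or accumulation. I wouldn't go below six, as six agreeing animals is the minimum for significance in a two-sided sign test.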